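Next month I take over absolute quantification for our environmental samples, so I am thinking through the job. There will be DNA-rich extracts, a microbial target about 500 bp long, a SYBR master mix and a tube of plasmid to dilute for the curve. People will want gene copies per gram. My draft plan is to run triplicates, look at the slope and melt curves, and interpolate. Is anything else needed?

The most important addition is carrier DNA in the whole master mix. With PowerSYBR and long products, wells containing very little total DNA amplify less efficiently than DNA-rich ones. My plasmid dilutions would lag behind the extracts, the lag would compound, and I would hand people inflated counts. Looking at the slope would not protect me, since an acceptable one can hide a per-well efficiency gap of about 25 percentage points.

Carrier brings the standards up and hardly affects rich extracts, so it largely closes the gap and reduces the overestimate. I need to note which mix we stock, because limited evidence shows a benefit with Maxima but not with PowerUp. I also need to measure the dose carefully, as anything above 0.1 ng/µL gives artifactual efficiencies over 100%.

To judge agreement, I will compare per-well efficiencies in LinRegPCR, using data without baseline subtraction. My default setup will be PowerSYBR with pUC19 at 0.05 ng/µL final in standards, samples and blanks, once I have made sure the primers do not match it.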